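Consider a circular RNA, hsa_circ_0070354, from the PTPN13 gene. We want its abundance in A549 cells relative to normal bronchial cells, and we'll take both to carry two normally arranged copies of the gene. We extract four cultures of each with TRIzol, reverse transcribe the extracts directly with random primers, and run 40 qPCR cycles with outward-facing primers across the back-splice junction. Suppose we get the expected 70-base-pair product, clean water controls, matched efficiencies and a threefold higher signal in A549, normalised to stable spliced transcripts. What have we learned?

Our extracts may contain some genomic DNA, since we used no DNase, so we ask whether it could give this product. On a normally arranged PTPN13 gene, the primers point away from each other and cannot amplify exponentially. DNA would need a duplication or similar rearrangement that recreated the junction, and neither cell type has one. Back-splicing does bring the primer sites into a facing orientation, yielding the 70-base-pair product we see. With clean water controls, matched efficiencies and stable spliced references, we can read the signal as a difference in RNA abundance. We have learned that hsa_circ_0070354 is about three times as abundant in A549 as in these normal bronchial cells.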